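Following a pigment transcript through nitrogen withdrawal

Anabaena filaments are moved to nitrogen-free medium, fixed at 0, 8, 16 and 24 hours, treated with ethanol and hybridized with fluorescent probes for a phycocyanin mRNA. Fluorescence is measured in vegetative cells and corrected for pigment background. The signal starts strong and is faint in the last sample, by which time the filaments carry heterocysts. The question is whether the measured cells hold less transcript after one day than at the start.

Read the decline as a fall in transcript abundance. Average the corrected signal within each replicate culture, and report the change from 0 to 24 hours with its uncertainty.

Fading at about one day needs more care when it occurs in heterocysts. Their newly finished envelope probably keeps probes out for a while, so later samples are needed to see whether labeling returns. These measurements, however, come from vegetative cells, which never build that envelope. The four existing time points answer the question, and the series needs no extension.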